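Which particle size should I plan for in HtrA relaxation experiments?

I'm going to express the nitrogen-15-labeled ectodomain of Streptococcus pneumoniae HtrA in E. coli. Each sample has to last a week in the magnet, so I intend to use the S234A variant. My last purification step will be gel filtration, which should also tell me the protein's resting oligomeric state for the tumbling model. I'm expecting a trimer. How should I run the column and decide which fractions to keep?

Best answer: Make the active wild type as well, and size it beside your variant. The wild-type ectodomain elutes as a monomer, whereas S234A gives both hexamer and monomer with no substrate added. Neither gives the trimer you expect, and the variant alone would mislead you about the resting protein.

1. Purify both proteins the same way. The wild type has low activity in vitro and can be prepared without inactivation.
2. Confirm that both are intact by SDS-PAGE, and that the wild type cleaves a substrate such as beta-casein.
3. Calibrate one column in your NMR buffer. Inject equal volumes of the two proteins at matched concentrations, spanning the range up to that of your NMR sample.
4. Collect and reinject each peak to see whether the species interconvert.
5. Settle any doubtful mass by light scattering or analytical ultracentrifugation.
6. If you want to investigate an early peak found only in S234A, look for bound peptides by mass spectrometry. Then strip and refold the protein, and size it before and after adding substrate back. It could be assembling around E. coli peptides, or altered coupling between its domains could favor assembly.

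For your purposes, it also matters that S234A shifts NMR signals across the protease domain and into the PDZ domain. Keeping only its monomer fractions therefore doesn't guarantee you a wild-type spectrum.

Is stripping and refolding sure to give you a usable stand-in? No. Nobody yet knows whether it restores wild-type behavior. The paired column runs do expose the mismatch, but they don't repair it.

Take the resting state from the wild type, label that protein, and check it on a gel before and after acquisition. Keep its monomer fractions, and use a monomer tumbling model once your concentration series supports it.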